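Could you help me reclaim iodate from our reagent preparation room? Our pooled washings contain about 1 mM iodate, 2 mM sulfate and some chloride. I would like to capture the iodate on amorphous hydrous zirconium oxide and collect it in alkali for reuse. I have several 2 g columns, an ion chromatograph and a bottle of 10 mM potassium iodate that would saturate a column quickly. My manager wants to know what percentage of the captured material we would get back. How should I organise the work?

Use the washings themselves to load the columns, even though the bottle would be quicker. How the iodate goes on affects how much will come off.

Strong, pure iodate gives a loading near 1 mmol/g, of which a tenth to a fifth typically withstands alkali. With a feed like yours, expect several times less uptake but almost complete release. The bottle would therefore give your manager too high a capacity and too low a percentage. Treating its residue as a fixed loss per gram would be worse, since that loss could equal everything your washings deposit.

Start with an unused column and keep the washings at their normal pH. If you need a synthetic substitute, include the sulfate, because chloride competes too weakly to replace it. Collect fractions until the outlet iodate settles at the feed level. It may overshoot first as sulfate pushes iodate off, so do not stop at the first crossing.

For every fraction, multiply its volume by the feed concentration minus the fraction concentration. Add these amounts, including the negative ones, to get the iodate bound. Divide by 2 g for capacity.

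After a short rinse, elute with 0.1 M NaOH until hardly any more iodate emerges. Your percentage is 100 times the amount eluted divided by the amount bound. If it falls short, analyse the solid for iodine before calling the difference a permanent loss.

Rinse again, then run 0.1 M HCl until the pH is the same at both ends. This reprotonates the exchange sites. Repeat the sequence several times, and quote the first cycle separately, as new oxide can return less even with sulfate present.

Sulfate may keep iodate off the sites that bind it irreversibly, but that explanation is unproven, and dilution may contribute. Testing your own washings gives the relevant yield either way.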